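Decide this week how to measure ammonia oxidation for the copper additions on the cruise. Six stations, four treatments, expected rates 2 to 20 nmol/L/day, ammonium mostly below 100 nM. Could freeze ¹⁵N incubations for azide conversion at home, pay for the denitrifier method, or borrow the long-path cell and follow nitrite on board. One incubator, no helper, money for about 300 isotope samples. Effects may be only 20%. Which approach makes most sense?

I'd freeze ¹⁵N incubations and pay for the denitrifier method. A 20% effect is only 0.4 to 4 nmol/L/day, which calls for tracer sensitivity, and this captures label in both nitrite and nitrate with little work at sea.

- Six stations, four treatments and four replicates make 96 bottles. Sampling at 0, 12 and 24 hours uses 288 analyses, but I'd favor six replicates with endpoints only, plus four time zeros per station. That takes 168, leaving room for ammonium isotopes, a time course and reruns.
- Add about 50 nM ¹⁵N ammonium throughout and measure ambient ammonium in each treatment at spiking. Rates may be stimulated.
- Measure ammonium's final ¹⁵N fraction in two bottles per treatment (48 more analyses) and calculate rates from its time average. Copper could change how fast regenerated ammonium dilutes the label, mimicking a modest effect despite tight replicates and linear time courses. Without this, report apparent rates that cannot separate oxidation from dilution.
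- Use acid-washed polycarbonate and trace-metal-clean sampling, since contamination could erase the copper contrast. Give copper a consistent head start of around 12 hours, then incubate dark at in situ temperature.
- Filter at 0.2 µm and freeze duplicate aliquots. Ask the lab beforehand about enriched samples and carrier for low nitrate and ammonium.

With 10% scatter among bottles, six replicates give a good chance of detecting 20% at each station.

Azide is better if it already runs at home and money tightens, but it needs a nitrite carrier during incubation or cadmium reduction to account for label reaching nitrate. I'd skip the long-path cell, because it measures only net nitrite change and the smaller effects would disappear in its noise.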